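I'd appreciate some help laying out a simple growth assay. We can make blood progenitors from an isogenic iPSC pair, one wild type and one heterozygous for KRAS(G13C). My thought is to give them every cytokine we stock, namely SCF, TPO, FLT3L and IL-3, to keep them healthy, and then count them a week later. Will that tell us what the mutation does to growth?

Split each genotype among SCF/FLT3L, SCF/FLT3L/IL-3 and your full mixture. In the first, mutant progenitors of this kind cycle more and die less than wild type. Wherever IL-3 is included, they produce fewer cells than wild type, so your present plan would miss their advantage.

Use day-14 Lin−CD34+CD43+ cells at 4,000 per well of a 48-well plate. Begin with 50 ng/ml of each cytokine except IL-3, which goes in at 10 ng/ml. A week later, take viable counts by flow with counting beads. Assess cycling by EdU plus a DNA stain, and death by Annexin V/7-AAD and the sub-G0/G1 fraction. The two-cytokine wells will be less viable and noisier.

Not every lab sees the same pattern, so check yours over at least three independent differentiations, and let your measured direction stand if the ranking holds steady. Expect IL-3 to turn a mutant lead into a deficit, and show that by giving each medium its own mutant-versus-wild-type panel.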